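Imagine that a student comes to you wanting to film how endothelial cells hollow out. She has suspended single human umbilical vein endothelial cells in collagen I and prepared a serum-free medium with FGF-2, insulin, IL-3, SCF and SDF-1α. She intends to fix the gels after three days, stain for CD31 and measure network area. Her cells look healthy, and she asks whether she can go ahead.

The standard choice is exactly that five-factor medium, and its weakness shows when you carry it over to dermal lymphatic endothelium. Those cells mostly build cords, which then seem to unravel. For them, you would add forskolin, IBMX, SB239063 and tubacin at the initial feeding to get open networks in two to three days, although that advice has just one laboratory behind it.

Now, where did her cells come from? They came from a vein. They are blood endothelial cells, the very kind this medium was developed to support. She has no reason to add the drugs, and altering cyclic AMP, p38 and HDAC6 would complicate the process she hopes to watch.

So tell her yes. She should let the collagen set, add the medium she has made, and start the camera. She can refresh it at 48 hours and fix at 72. Then she should confirm lumens in confocal cross-sections and measure area in preselected fields, just as anyone would for this assay.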